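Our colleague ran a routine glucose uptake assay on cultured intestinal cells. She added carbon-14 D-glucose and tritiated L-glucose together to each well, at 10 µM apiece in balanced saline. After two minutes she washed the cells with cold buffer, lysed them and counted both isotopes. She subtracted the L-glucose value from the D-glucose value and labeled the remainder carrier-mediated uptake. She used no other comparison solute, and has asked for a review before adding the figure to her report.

A hasty verdict that this assay lacks a sorbitol control would reject a sound correction. That objection applies when cells receive enough glucose to raise osmolarity and a biological response to L-glucose is taken to be osmotic. Because L-glucose can itself reproduce a glucose response, such experiments need equimolar sorbitol.

Here, both sugars are in the same well at 10 µM each. Their contribution to osmolarity is negligible, and the same cells experience both. She is also counting where the molecules go, with no downstream response to attribute. L-glucose is poorly carried by glucose transporters, so it appropriately measures trapped fluid and passive entry.

She should finish in the ordinary way:

1. Subtract background from both counting channels, and correct for quenching and spillover using single-isotope standards. Carbon-14 contributes counts to the tritium window and would otherwise inflate the correction.

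2. Convert each isotope's activity into picomoles using its own specific activity. Raw counts from different isotopes are not comparable.

3. Subtract picomoles of L-glucose from picomoles of D-glucose within each well. The starting concentrations are equal, so no further scaling is needed.

4. Divide by the protein content of the well and by the incubation time.

5. Confirm that two minutes falls within the linear period of uptake for these cells before calling the value an initial rate.

6. Average the replicate wells within each culture, then report the mean and confidence interval across independent cultures.

The remainder is a reasonable estimate of carrier-mediated uptake at this concentration, though it does not identify the transporter. Her label can stand, and no additional solute is needed.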